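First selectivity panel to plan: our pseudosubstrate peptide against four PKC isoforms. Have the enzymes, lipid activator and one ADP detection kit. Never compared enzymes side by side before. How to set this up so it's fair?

I would measure a full IC50 curve against each isoform, with every enzyme in its linear range and the substrate at the same multiple of its Km. A pseudosubstrate competes with the peptide substrate, so one arbitrary substrate concentration can create apparent selectivity.

First check which isoforms you have. Conventional PKCs (alpha, beta, gamma) need calcium, phosphatidylserine and diacylglycerol, novel ones need the lipids but no calcium, and atypical ones respond to neither calcium nor diacylglycerol. A reasonable common buffer is 20 mM HEPES at pH 7.4, 10 mM MgCl2, 1 mM DTT and 0.1 mg/mL BSA, with about 0.1 mM free calcium where needed. Use one freshly sonicated lipid preparation. You will also need a substrate peptide that all four accept.

Titrate each enzyme and run a time course, choosing an amount that stays linear for 30 to 60 minutes and consumes under about 10% of either substrate. Match activity, since equal masses can differ greatly in active enzyme. Use the kit's ATP at one concentration, say 50 µM, measure each apparent peptide Km, and run at that value. If enzyme is scarce, a shared substrate concentration will do for a provisional ranking.

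Prepare one ten-point, threefold inhibitor series starting around 100 µM and split it among the isoforms. Preincubate for 15 minutes and start with ATP. Run all four together in duplicate on three days, with vehicle, no-enzyme and no-substrate controls, the last because autophosphorylation and ATP hydrolysis also make ADP. Staurosporine is a useful reference, though weaker against atypical isoforms. Also test your top dose against a mock ADP/ATP mixture for detection interference, and with enzyme but no substrate in case it gets phosphorylated.

For competitive inhibition with substrate at Km, Ki is about half the IC50, provided the IC50 is well above the enzyme concentration. Treat differences below about threefold cautiously, while tenfold is convincing.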